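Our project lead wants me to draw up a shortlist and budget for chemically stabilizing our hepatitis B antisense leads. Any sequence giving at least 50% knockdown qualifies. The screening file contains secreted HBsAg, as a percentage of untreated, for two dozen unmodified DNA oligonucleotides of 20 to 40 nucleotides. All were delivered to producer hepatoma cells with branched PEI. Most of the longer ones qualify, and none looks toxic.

I should hold the order until the candidates are rescored against non-targeting PEI complexes of each length. At 30-40 nucleotides, the complex alone can roughly halve HBsAg in healthy cells, enough to meet our cutoff. At 20, that background depends on dose. Our ranking could therefore reward length, and we would pay to stabilize inactive sequences.

I'll request a rerun with controls also matched for strandedness, backbone, dose and PEI-to-DNA mass ratio. Carrier-only, naked-DNA and plasmid wells would not expose the problem.

The cutoff will apply to 1 − T/C, where T is the candidate's signal and C is its own control's. If a control leaves 44% of untreated HBsAg, its candidate must reach 22% or less. I'll keep both numbers in the table, because the correction presumes multiplicative effects.

I'll budget only for sequences that also reduce target RNA against their controls and work in another carrier, with uptake verified by fluorescence. The background is thinly documented and untested for modified backbones, so the budget must include matched controls in the new chemistry too.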